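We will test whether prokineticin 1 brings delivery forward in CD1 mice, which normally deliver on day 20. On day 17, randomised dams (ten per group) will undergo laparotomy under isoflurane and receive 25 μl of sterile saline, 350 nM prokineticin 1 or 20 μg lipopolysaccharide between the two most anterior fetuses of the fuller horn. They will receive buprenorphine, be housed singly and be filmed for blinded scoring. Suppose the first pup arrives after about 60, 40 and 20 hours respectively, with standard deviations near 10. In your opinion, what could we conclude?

Mouse labour normally follows a fall in progesterone, and intrauterine inflammation can bring it forward by inducing cytokines and prostaglandins. In this model, lipopolysaccharide shows that the preparation can respond, while saline shows what the procedure does alone.

Anaesthesia, laparotomy and uterine injection could themselves shift delivery. However, 60 hours from day 17 puts the saline dams at about day 19.5 to 20, essentially their normal term, so there is little sign of that here. All groups also share the surgery, buprenorphine and housing, and allocation is randomised, so a procedural shift would not explain the gap between them.

That gap is convincing. With ten dams per group and standard deviations near 10 hours, the standard error of a difference is about 4.5 hours. Prokineticin 1 would therefore advance delivery by 20 hours, with a rough 95% confidence interval of 11 to 29 hours. Lipopolysaccharide would advance it by 40 hours, confirming that the model worked. Both differences would comfortably survive an analysis of variance with corrected comparisons against saline, using the dam as the unit.

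You could conclude that intrauterine prokineticin 1, at this dose on day 17, brings delivery forward by nearly a day in CD1 mice, a smaller advance than 20 μg of lipopolysaccharide produces. Whether it acts through inflammation, and whether the endogenous protein times normal labour, are separate questions for tissue measurements and receptor blockade.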